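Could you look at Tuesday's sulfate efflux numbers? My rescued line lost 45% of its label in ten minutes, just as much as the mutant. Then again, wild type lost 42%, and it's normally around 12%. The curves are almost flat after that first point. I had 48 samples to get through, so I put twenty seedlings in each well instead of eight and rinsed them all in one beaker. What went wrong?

Most likely you measured labelling solution carried over on the seedlings. Twenty seedlings make a clump that holds liquid and rinses poorly, and a shared beaker gets hotter with every batch. That external label comes off in the first sample regardless of genotype, which fits both the high wild type and the flat curves afterwards. This run doesn't tell you whether your rescue worked.

The other candidate is root damage from crowding or pulling tangled seedlings apart, which also releases label quickly. To distinguish them, count the rinse if you still have it, and plot first-point loss against rinsing order. A hot rinse or rising trend supports carryover, although liquid trapped in clumps could affect every sample equally. You can also drop the first fraction and express later losses as a percentage of the label remaining at ten minutes. Any genotype difference is only a hint, since you've discarded the real early efflux too.

For the repeat, go back to eight seedlings per well. Give each sample three rinses of about 20 seconds, each in 10 ml or so of fresh medium containing unlabelled sulfate, and keep any longer desorption step you normally use. Blot gently before transfer and count the last rinse. Add samples at two and five minutes to help resolve the fast washout. Split the 48 into three batches of 16, with every genotype in each, and stagger the starts so loading times match. Mesh baskets or cell strainers make transfers quicker and spare the roots.

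First, though, try wild type alone, with three wells each of eight and twenty seedlings, all rinsed separately. Include a clump dipped in label for just a few seconds and rinsed Tuesday's way, since its counts will be almost entirely carryover. If the eights return to about 12%, go ahead. If they stay high despite a clean final rinse, make fresh efflux medium, check its pH and temperature, and look for root damage with propidium iodide.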